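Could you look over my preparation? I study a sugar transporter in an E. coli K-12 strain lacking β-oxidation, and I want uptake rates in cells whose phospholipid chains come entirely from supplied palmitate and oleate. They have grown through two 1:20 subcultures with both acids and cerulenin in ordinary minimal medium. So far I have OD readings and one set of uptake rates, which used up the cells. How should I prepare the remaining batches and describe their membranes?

Build your next preparation around measuring the chains at every subculture. Two rounds dilute the original material 400-fold, but that says nothing about anything synthesized after the drug went in. Describe your existing batch as passaged twice, with native fatty acids possibly remaining in unknown amounts. Please don't call it 99.75% replaced.

First, titrate your cerulenin, beginning around 50 µg/mL, and repeat this for each new batch. You need a concentration at which growth depends on added fatty acids. E. coli must still make the hydroxy chains of lipid A, which your feed does not provide, so a complete block may be impossible to rescue. If no dose gives fatty-acid-dependent growth, this approach won't serve you.

Next, keep your pairing of high-melting palmitate and low-melting oleate. Try 8 mg/L each with 10 g/L fatty-acid-free serum albumin, treating these Bacillus subtilis amounts as starting values. Add freshly prepared inhibitor right before the cells.

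Grow to OD600 0.8–1.0, dilute 1:20, and repeat. Allow five to eight rounds initially. That allowance covers clearance and adaptation in B. subtilis in heavy water and has little evidence behind it, so your strain may behave differently. At each round, include a cerulenin tube without fatty acids. If it grows, inhibition has failed. If it doesn't, some synthesis is still possible.

Most importantly, extract phospholipids each round, prepare methyl esters, and run GC/MS. Watch native chains you haven't supplied, such as palmitoleate, cis-vaccenate and their cyclopropane derivatives, using a column that resolves them from oleate and its products. Feeding deuterated palmitate will let you distinguish it from homemade palmitate by mass.

Decide beforehand how much native material your uptake experiment can tolerate, and stop only below that level. If the signal flattens out above it, retest the drug. Finally, analyze the very cells you assay and report those proportions, because they need not match your feed.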